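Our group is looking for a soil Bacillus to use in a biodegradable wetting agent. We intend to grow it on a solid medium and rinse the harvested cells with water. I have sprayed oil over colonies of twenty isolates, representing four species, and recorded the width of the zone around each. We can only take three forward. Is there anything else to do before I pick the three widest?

Yes, test the rinses, because they are what you plan to use. Bacillus species make different lipopeptides, and a wide zone partly reflects how readily a compound leaves the colony. An isolate that keeps its surfactant close could look poor on the plate yet give your best wetting agent. How much this matters is not well established, so include all twenty.

1. Grow matching plates from at least three separate cultures per isolate, and measure oil zones on one set.
2. Suspend each oil-free colony in 500 µL of sterile water and vortex for 10 seconds. Bring unequal suspensions to a common optical density.
3. Pipette 20 µL onto level Parafilm and record the drop diameter after one minute. Do the same with water, 1% SDS and an extract of a nonproducer.
4. Rank by diameter, widest first. If the leaders plateau, try twofold dilutions to separate them.

Choose your three from the drop ranking, after repeating any isolate whose two results conflict. Keep zone width as a separate record of how far each surfactant reaches.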